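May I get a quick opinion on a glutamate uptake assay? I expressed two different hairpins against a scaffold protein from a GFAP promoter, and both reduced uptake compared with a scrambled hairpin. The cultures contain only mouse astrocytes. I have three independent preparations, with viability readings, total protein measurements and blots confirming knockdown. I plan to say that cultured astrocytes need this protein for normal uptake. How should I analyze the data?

Your reading is sound. A promoter's name can mislead in tissue or mixed cultures, where it may also be active in other cells, as GFAP is in neural stem cells. There you would count the labeled cell types before crediting one. Your dishes hold only astrocytes, so no other population could explain the effect.

Normalize uptake to total protein, average replicate wells, and compare each hairpin with the scrambled control, using preparations as paired replicates. If the reduction holds and viability is comparable, report the conclusion as planned.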